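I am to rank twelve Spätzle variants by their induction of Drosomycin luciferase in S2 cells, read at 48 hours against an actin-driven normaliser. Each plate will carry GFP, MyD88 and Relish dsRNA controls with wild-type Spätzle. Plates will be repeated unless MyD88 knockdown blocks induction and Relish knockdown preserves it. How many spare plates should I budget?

That depends on the acceptance rule, which assumes that a tool for disabling one activity leaves its neighbour untouched. Activities often rely on common components, and the combined damage then gets charged to the intended target. I remember that a mutation removing proofreading from some enzymes that load transfer RNA also slows loading, for unknown reasons, despite the distance between the sites.

My equivalent is Relish knockdown, included to remove Imd signalling. If it also removes the response I am ranking, I will reject sound plates as contaminated with bacteria, and every repeat will fail identically.

This can indeed happen: Spätzle-induced Drosomycin activity in S2 cells can require Relish alongside Dorsal, even when upstream Imd components are unnecessary. Not every laboratory finds this, so I will calibrate our stock before budgeting. The pilot will compare Relish, Dorsal, MyD88, Imd and Kenny knockdowns with induced and uninduced GFP wells. I will also check that Imd and Kenny dsRNAs suppress Attacin A reporter induction after four hours with heat-killed E. coli. Then I will rewrite the rule so that MyD88 knockdown must block and Imd knockdown must spare induction, and estimate spares from those controls' variability.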